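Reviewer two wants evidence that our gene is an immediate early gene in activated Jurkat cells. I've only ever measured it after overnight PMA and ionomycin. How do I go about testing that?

Show that it rises quickly and still does so without new protein synthesis.

- Run a qPCR time course at 0, 15, 30, 60, 120 and 240 minutes with your usual PMA and ionomycin doses, using about a million cells per sample.
- At the earliest clear induction, compare vehicle, stimulation, cycloheximide (10 µg/ml, added 30 minutes earlier) and both, in three independent experiments. Later on, RNA can build up under cycloheximide and hide an initial inhibition.
- Include FOS or EGR1 as a positive control and IL2 as a cycloheximide-sensitive one, sampling at 4 h for IL2.
- Add intronic primers on DNase-treated RNA, with a no-RT control, to distinguish transcription from mRNA stabilisation.

Essentially undiminished early induction above cycloheximide alone answers the reviewer, and superinduction is common. If it is resistant but slow, call it a delayed primary response gene. If blocked, it is secondary, and if partly blocked, probably so.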